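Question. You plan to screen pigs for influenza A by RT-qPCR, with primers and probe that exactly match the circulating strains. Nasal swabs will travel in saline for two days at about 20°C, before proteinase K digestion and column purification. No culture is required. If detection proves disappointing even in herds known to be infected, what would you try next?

Model answer. Primer mismatch is the obvious suspect, but the assay matches these strains.

More telling is that nothing stabilises the specimen until its journey ends. Chemistry carries on during such gaps, and the original molecule is undercounted. In enzyme assays, for example, doubly hydroxylated arginine disappears from samples left standing, possibly turning into what looks like a reaction intermediate.

Here the perishable molecule is viral RNA, and the probable agents are RNases in snout mucus. Two days together could make lightly shedding pigs test negative, and digestion on arrival cannot rebuild RNA.

I would move the protease to the start, swabbing straight into 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K. This keeps for a fortnight unrefrigerated and appears to preserve SARS-CoV-2 RNA in nasal fluid for three days. On receipt I would heat the closed tubes for 30 minutes at 37°C and 30 at 75°C, assuming them infectious until inactivation is validated. Benefit in pigs is only a suspicion, so I would first compare both tube types using spiked pig nasal fluid held for zero, one and three days.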